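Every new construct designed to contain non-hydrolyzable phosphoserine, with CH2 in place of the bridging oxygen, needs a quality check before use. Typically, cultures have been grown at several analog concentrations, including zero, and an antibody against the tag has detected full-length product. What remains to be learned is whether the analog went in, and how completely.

The customary choice is a Phos-tag run timed to resolve phosphoserine from serine, but that can spread the analog band until it is missed. Although its higher second pKa suggests a smaller shift, the analog can run well above both forms.

1. Make all three versions in E. coli as standards. Support for this band order is limited, so verify it for each protein.
2. Run standards and samples briefly, beginning with an 8% Phos-tag gel at 25 mA for about 100–120 minutes. Keep the shortest time that gives a tight, separate analog band, because timing matters most.
3. Allow serine and phosphoserine to co-migrate. Distinguishing them takes a second, longer gel.
4. Blot without trimming the resolving gel, or you may discard the analog band.
5. Identify the high band that aligns with the analog standard and is absent at zero dose. Incorporation equals upper / (upper + lower). Expect some lower band to persist.
6. Check that the bands merge on ordinary SDS-PAGE to exclude a size difference, and establish the residue's identity by tandem mass spectrometry.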